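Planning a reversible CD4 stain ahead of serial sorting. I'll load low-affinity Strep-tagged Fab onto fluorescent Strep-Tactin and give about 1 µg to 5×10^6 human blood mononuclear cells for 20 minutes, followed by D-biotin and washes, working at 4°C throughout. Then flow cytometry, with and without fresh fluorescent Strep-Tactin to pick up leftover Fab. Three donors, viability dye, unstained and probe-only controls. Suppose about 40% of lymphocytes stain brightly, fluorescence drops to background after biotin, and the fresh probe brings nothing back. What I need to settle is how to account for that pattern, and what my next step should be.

Let's follow the Fab. Strep-Tactin holds several copies together, so they bind CD4 tightly through avidity, and 40% of lymphocytes is a sensible CD4 fraction. Biotin displaces the tags, the fluorescent backbone leaves, and the weakly binding monomers dissociate and wash away.

Could some go inside instead? At 4°C, endocytosis is largely stopped. Internalized complexes would also carry their fluorophore with them and stay bright after biotin, so the return to background argues against any substantial hidden pool.

Could Fab remain on the surface unseen? Leftover biotin could block our fresh probe, but that depends on washing. Starting from, say, 1 mM, three roughly hundredfold washes leave about 1 nM, well below the probe's likely binding-site concentration. Thorough washing also gives low-affinity monomers time to leave.

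We can account for the pattern as reversible staining: multimers bind, biotin dismantles them, and Fab falls below detection. Our next step is to restain an aliquot of released cells with fresh CD4 Fab multimer. Recovering the bright 40% confirms that CD4 is intact and residual biotin won't obstruct the next stain. Then we can pilot the serial sort, checking purity, yield and viability.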